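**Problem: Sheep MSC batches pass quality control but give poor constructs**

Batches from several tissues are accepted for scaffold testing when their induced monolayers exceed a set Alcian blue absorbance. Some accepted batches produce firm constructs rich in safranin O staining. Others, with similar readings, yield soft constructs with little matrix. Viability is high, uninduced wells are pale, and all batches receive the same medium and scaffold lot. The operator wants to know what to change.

**Possible cause:** The failing batches may carry their blue inside the cells. An absorbance threshold accepts stained cells as readily as secreted matrix, so raising it or correcting for cell number will not separate them.

**Check:** Stain fresh induced and control monolayers from good and bad batches at pH 1, since extracted wells no longer show where the dye was. Hide the labels and view at 10× and 20×, switching between brightfield and phase contrast. Sort fields into unstained, intracellular, extracellular and mixed. Cell-shaped blue with empty spaces around it is intracellular, while matrix bridges those spaces. Leave piled-up cells undecided unless matrix shows at the border.

**Remedy:** Accept a batch only when replicate wells consistently show more extracellular blue than its controls. Give no credit for dye within cells. Return to absorbance only if staining is overwhelmingly extracellular in every batch.

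**Limits:** The basis for this check is qualitative and comes from horse cells. Test it in sheep by growing a rejected batch beside accepted ones for 28 days in 3D, then comparing safranin O and type II collagen.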